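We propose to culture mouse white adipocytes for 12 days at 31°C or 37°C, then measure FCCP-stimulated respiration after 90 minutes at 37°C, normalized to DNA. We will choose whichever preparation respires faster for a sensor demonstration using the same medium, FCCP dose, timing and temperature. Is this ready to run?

Cell numbers may drift apart during culture, but DNA normalization covers that. More interesting is the use of one setting for unlike preparations, which can shortchange whichever is less suited to it. A shortened cell-surface receptor, for instance, supports deceptively little cell fusion on a schedule suited to the intact one, probably because it engages slowly.

Such masking may well occur here: 37°C can conceal the higher maximum that cool-adapted adipocytes show at 31°C, while leaving their basal increase visible. A tie therefore wouldn't establish unchanged capacity or lost reserve.

However, that misleads only someone who needs to know performance under other conditions. Your demonstration reproduces the assay exactly, so any ceiling will apply there too. Run at 37°C as proposed and choose the faster preparation, or either if they tie.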